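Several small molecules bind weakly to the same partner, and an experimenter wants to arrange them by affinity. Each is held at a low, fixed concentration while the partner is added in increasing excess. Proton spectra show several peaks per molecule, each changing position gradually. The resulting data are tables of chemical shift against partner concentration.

Fast exchange averages the free and bound shifts. For 1:1 binding at partner concentration L, the bound fraction is L/(Kd + L), so proton i follows δᵢ = δ₀,ᵢ + Δδmax,ᵢ·L/(Kd + L).

When L is far below Kd, this becomes a line that fixes only Δδmax,ᵢ/Kd. When the amplitude is small, noise hides the curvature. Either case can produce extreme estimates, so picking one proton or averaging all their constants can reverse a ranking.

Because Kd carries no index, the remedy is to minimize squared residuals across all protons with one Kd and individual baselines and amplitudes. Large shifts then count most, although entirely straight data remain unrankable.

Test that premise first by fitting each proton alone. If only small or nearly linear shifts disagree, rank by the shared value and display the spread. Conflicting large, saturating shifts imply multiple occupancy or an artifact and need separate reporting.

Finally, accept an order only if it survives omitting every proton in turn. Confirm important rankings independently, since pooling remains unvalidated for systems such as amino acids with nucleotides.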